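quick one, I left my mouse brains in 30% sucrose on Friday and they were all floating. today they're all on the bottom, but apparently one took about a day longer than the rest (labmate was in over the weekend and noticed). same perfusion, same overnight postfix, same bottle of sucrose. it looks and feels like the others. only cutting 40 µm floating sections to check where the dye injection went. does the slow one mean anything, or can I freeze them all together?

Freeze them all together. A day's difference in sinking is normal, and usually comes down to a trapped bubble or small differences in size or fixation. They've all sunk, so they're ready, and it won't affect finding your injection site.

1. Blot off the surface sucrose and nick one hemisphere, away from the injection, so you can tell left from right once the sections are floating.
2. Freeze on powdered dry ice, or in OCT if you're using a cryostat. Anything you aren't cutting today can go at minus 80 °C, well wrapped.
3. Cut at about minus 20 °C on a cryostat, giving the block 30 minutes to equilibrate, or use a freezing microtome.
4. Collect in order into PBS, keeping every section around the needle track, and protect them from light if the dye is fluorescent.

Mount a few wet and look as you go, so you know when you've passed the site. If the dye is DiI or similar, skip detergent and solvent based mountants and image promptly, as they can spread or strip the label.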